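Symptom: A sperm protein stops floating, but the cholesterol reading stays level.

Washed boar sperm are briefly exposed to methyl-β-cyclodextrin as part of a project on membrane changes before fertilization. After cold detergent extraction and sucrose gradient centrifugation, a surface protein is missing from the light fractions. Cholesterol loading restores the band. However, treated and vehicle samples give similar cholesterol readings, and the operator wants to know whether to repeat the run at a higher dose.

Possible cause: The treatment may have removed other lipids. Mild cyclodextrin exposure can lower phosphatidylcholine and sphingolipids and displace proteins with little apparent change in bulk cholesterol. Loading may still reverse the shift because extra cholesterol can order a membrane that has lost something else. Alternatively, the bulk assay may have missed cholesterol loss restricted to the plasma membrane.

Action: Keep the present dose and find out what it extracts. Findings are mixed across laboratories, and cholesterol often does fall, so test this in your own sperm preparations.

1. Divide each of at least three independent preparations into vehicle, treatment, add-back and time-matched recovery groups. Reserve matching portions for gradients.
2. Wash and disrupt the sperm without detergent. Clear the nuclei, then collect membranes for an hour at 100,000 × g.
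3. Determine protein and cholesterol content. Check total target and flotillin by blotting, since protein lost from the sample would also leave an empty light fraction.
4. Make a chloroform and methanol extract of every group. Measure phosphatidylcholine and sphingolipids using thin-layer chromatography, with standards and densitometry in the linear range, or use mass spectrometry. This is the decisive addition.
5. Convert all lipids to amounts per milligram of protein, because percentages shift whenever any class is lost. Calculate each loss as 1 − treated/vehicle.
6. Complete the gradients regardless of the cholesterol reading. Calculate buoyant signal/total gradient signal for target and flotillin.

Interpretation: Cholesterol loss is a supported cause when it is the only lipid to fall and add-back normalizes both its level and flotation. When other classes fall or go unmeasured, record a cyclodextrin-sensitive shift reversed by cholesterol loading. Suspect compensation if loading overshoots control cholesterol or leaves other lipids depleted. Confirm a cholesterol requirement by lowering it through an independent route. Any effect of displacement on fertilization needs its own test.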